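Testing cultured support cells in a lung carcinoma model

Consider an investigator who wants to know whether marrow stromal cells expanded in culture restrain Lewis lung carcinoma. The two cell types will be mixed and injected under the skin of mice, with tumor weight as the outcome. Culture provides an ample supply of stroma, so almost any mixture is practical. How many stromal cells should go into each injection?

A generous dose may mislead. Fresh marrow stroma suppresses subcutaneous B16 melanoma in mice at one cell per ten tumor cells, only slightly at equal numbers, and not appreciably at two per tumor cell. This fading is not established for cultured stroma or lung carcinoma, and results differ between laboratories. Check by fixing the tumor dose and injecting one preparation at ratios of 0.1 and 2, beside tumor-only controls. The pattern holds if the 0.1 tumors weigh least at about two weeks. Begin low, and reduce the stroma after any high-dose null.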